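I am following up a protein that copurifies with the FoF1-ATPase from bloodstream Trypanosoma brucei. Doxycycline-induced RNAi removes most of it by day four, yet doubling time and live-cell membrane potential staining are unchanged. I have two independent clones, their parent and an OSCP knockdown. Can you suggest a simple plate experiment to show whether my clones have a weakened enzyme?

Most people would reach for oligomycin, but expect only a roughly twofold response even from a strong defect. Target the enzyme's ATP source instead: carboxyatractyloside inhibits the ADP/ATP carrier and can lower the EC50 at least tenfold in depleted cells. That pattern is thinly documented, so compare both compounds on your OSCP line first. Then titrate induced and uninduced clones side by side, up to millimolar levels, and read resazurin. An uninduced/induced EC50 ratio beyond the parent's variation warrants blue native and carrier blots to locate the fault.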